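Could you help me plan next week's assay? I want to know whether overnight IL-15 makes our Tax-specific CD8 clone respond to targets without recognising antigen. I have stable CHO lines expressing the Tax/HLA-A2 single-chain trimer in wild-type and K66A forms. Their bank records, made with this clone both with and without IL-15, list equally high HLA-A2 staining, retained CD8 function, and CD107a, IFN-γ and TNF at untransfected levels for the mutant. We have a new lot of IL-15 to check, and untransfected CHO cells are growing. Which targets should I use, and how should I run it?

Use the lines you have, with K66A as the unrecognised control.

That mutation causes trouble when it is borrowed from work on a different peptide and receptor. It may then leave enough recognition to activate T cells, and it can lower trimer expression despite the tethered peptide. For an untested receptor, I would start with V152E and validate it. Your records, however, concern this very clone and these very lines. The mutant is already silent on all three readouts at high, matched density, so there is nothing to gain by rebuilding it.

1. Thaw both banked lines and let them recover under their usual selection. Stain for HLA-A2 on the assay day, as you would for any transfectant.
2. Divide the T cells into three groups. Leave one untreated, and give the others the old or new IL-15 lot overnight at your normal dose. Wash and count them the next morning.
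3. Plate each group with wild-type targets, K66A targets, untransfected CHO cells and medium alone. Use replicate wells and keep the ratio of T cells to targets constant.
4. Add the CD107a antibody at the start, include your usual secretion inhibitors, and incubate for about three hours.
5. Stain for viability and CD8, then fix, permeabilise and stain for IFN-γ and TNF. Apply the same gates throughout.
6. Confirm that wild-type targets stimulate every group. Then compare the lots on each type of target, keeping the background values visible because they are part of your question.

If the new lot raises responses only on wild-type targets, it is enhancing antigen-driven activation. If it raises them similarly on K66A and untransfected targets, that increase does not require the trimer. The medium wells will tell you whether it requires target cells at all.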